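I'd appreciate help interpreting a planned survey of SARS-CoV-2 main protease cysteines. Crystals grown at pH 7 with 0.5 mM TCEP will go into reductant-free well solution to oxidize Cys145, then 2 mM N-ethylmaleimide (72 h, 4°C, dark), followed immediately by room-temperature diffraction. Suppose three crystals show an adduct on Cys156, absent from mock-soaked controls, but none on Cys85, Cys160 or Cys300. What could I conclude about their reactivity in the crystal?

You could conclude that Cys156 is accessible and reactive toward N-ethylmaleimide in this crystal form, and that Cys85, Cys160 and Cys300 are much less reactive under the same conditions, with no detectable labelling.

The positive result is well supported. Adduct density in three crystals, absent from the mock soaks, ties the modification to the reagent. It also provides an internal control, showing that active N-ethylmaleimide entered the lattice and that your maps can reveal its product. Any TCEP carried over could consume some maleimide, but it starts at only a quarter of the reagent concentration and is diluted further by the transfer. A 72-hour soak is ample for such a small molecule to diffuse through the solvent channels, and exposed thiols normally react within minutes at pH 7, so the cold is unlikely to explain the negative sites.

The point most worth considering is whether the step that oxidizes Cys145 could also block the other three, since an oxidized sulfur no longer adds to a maleimide. That would require all three to be largely oxidized by mere removal of reductant while Cys156 remained free. Cys145 is unusually susceptible because of its catalytic environment, and there is little reason to expect the others to follow it under such mild conditions. Extensive oxidation would also generally appear as extra density on their sulfurs in the maps you are already collecting.

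As usual in crystallography, no adduct means none ordered and abundant enough to see, so labelling below roughly 20% could escape detection. Report Cys156 as the preferred site among these four in the crystal, where burial, local thiol chemistry and lattice contacts together determine which cysteines can react.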